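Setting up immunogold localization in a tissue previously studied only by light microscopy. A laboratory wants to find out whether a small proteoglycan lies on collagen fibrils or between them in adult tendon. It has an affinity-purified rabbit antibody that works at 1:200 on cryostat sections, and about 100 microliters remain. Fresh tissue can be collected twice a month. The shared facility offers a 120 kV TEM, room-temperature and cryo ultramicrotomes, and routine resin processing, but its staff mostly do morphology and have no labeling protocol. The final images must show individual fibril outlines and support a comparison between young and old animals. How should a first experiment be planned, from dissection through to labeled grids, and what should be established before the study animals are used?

I would start with on-section labeling of lightly fixed tendon in LR White, which suits your facility, shows fibril outlines and uses little antibody. Prepare Tokuyasu blocks from the same pilot animal as a fallback.

First, test fixatives by immunofluorescence on cryostat sections, comparing 4% formaldehyde alone and with 0.1% glutaraldehyde. If the antibody recognizes the core protein, also test chondroitinase ABC (about 0.2 U/ml, one hour, 37°C), which often exposes the epitope.

Fix the tendon at resting length in the strongest tolerated mixture in 0.1 M phosphate buffer, cutting 0.5 mm wide strips and allowing three hours. Omit osmium, dehydrate in ethanol, infiltrate for two to three days because tendon is dense, and cure in sealed gelatin capsules at 50°C for 24 to 48 hours. Infuse the fallback strips with 2.3 M sucrose overnight and freeze them on pins.

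Collect 80 nm transverse and longitudinal sections on coated nickel grids. Quench with 50 mM glycine, block with 1% BSA, and try primary at 1:20, 1:60 and 1:200 overnight at 4°C. With 10 microliter drops, a duplicate series needs under 2 microliters of stock. Wash, apply 6 nm anti-rabbit gold for an hour, wash again, fix in 1% glutaraldehyde, rinse in water and stain with uranyl acetate and lead. Include no-primary and nonimmune IgG controls, plus knockout tissue if available.

Gold can sit 15 to 25 nm from its epitope, often more than the gap between fibrils. Measure distances to fibril edges against random points, and look for labeling that repeats with the collagen banding. Labeling isolated fibrils provides an independent check of attachment.

If the fallback cryosections fluoresce well but carry little gold, the conjugate may be penetrating the dense matrix poorly. Test unconjugated goat anti-rabbit IgG followed by anti-goat gold alongside the usual labeling, blocking with IgG-free BSA. This bridge can add another 10 to 15 nm, so use it to detect the proteoglycan, but not to place it on or between fibrils.

Before using study animals, establish reproducible labeling in two collections, including spare old tendon, where cross-linking may mask epitopes. Settle the tendon region and sampling scheme, and normalize to fibril perimeter because diameters change with age. Plan provisionally on five or six animals per age, labeled together and counted blind.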